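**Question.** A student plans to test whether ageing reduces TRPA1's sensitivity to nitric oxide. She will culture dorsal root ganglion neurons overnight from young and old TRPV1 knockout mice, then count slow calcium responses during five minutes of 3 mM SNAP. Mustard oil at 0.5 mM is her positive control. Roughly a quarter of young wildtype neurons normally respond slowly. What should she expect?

**Model answer.** The design removes one pathway and presumes its neighbour unchanged. Because pathways share parts and support, one alteration can disable both. Similarly, an HIV envelope mutation intended to block antibodies at one site also blocks those at the next, hiding that neighbouring response.

Here the hidden neighbour is TRPA1, which TRPV1 activity may help maintain. Both ages could sit near the 1% background, and she might wrongly declare age irrelevant.

TRPV1 deletion can almost abolish slow SNAP responses even while concentrated mustard oil works. This is thinly documented, varies between labs, and does not extend to lidocaine or hemin, so she should check before committing aged animals.

She should compare response amplitudes and frequencies in young knockouts and wildtype cells, the latter with and without the TRPV1 antagonist BCTC (1 µM, three minutes early). Rescue of knockouts by ten minutes of 100 µM forskolin and 50 µM m-3M3FBS would suggest impaired TRPA1. If only deletion erases the response, she should compare ages in BCTC-treated wildtype neurons.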